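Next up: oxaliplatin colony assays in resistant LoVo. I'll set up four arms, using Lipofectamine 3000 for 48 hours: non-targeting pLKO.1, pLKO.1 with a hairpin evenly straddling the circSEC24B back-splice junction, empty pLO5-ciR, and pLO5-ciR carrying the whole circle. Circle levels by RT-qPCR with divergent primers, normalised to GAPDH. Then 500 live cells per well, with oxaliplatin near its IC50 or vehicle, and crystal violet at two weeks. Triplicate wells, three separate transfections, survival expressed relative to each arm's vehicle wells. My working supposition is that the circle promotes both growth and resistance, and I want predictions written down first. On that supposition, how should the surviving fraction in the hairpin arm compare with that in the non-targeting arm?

If the circle promotes growth, knockdown should give fewer or smaller colonies even in vehicle. Dividing by each arm's own vehicle count accounts for that baseline loss, so the surviving fraction reflects the additional effect of oxaliplatin.

Could the hairpin also silence linear SEC24B? It straddles the back-splice evenly, so the linear message offers only about ten contiguous matching bases at either site, too few for efficient Argonaute cleavage. The complete target exists only in the circle. The overexpression construct is in separate cells and doesn't enter this comparison. Shared sequence therefore gives me no reason to change the prediction.

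With the dose near the IC50 for colony formation, the non-targeting arm should have a surviving fraction of roughly 0.5. Depleting the circle, as checked by divergent-primer qPCR, should remove some protection at that same dose. The size of the drop will depend on the depth of knockdown and how much resistance the circle supplies.

I predict a lower surviving fraction in the hairpin arm than in the non-targeting arm across the three transfections.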